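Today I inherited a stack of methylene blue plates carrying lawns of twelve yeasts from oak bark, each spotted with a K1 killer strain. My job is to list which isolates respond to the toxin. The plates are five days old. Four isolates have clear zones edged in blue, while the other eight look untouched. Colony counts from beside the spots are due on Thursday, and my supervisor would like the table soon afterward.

Even normal counts won't settle those eight, since counts, dye and clearing all track death or inhibition. Surviving cells could still elongate and form a raised white halo later. I'll keep the plates, provisionally for two weeks, and check that uncertain timing against a known halo-forming pair if possible. I'll also set up repeats with a toxin-cured producer, since hunger alone can change shape. Then I'll compare elongated-to-normal cell ratios beside both spots and in distant lawn. Meanwhile, my table will say that I saw no killing and haven't assessed morphology.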